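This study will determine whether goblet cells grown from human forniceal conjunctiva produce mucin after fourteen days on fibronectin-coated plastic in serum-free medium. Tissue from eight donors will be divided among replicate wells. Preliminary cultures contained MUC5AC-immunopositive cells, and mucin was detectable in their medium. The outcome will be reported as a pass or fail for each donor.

Staining and secretion alone will not earn a pass, because both can persist after transcript becomes undetectable and full-size protein almost disappears.

Each donor's uncultured epithelium will provide the baseline for MUC5AC mRNA and the blot smear around 500 kDa and above. Both will be remeasured on days 7 and 14, alongside stored and secreted mucin per cell protein, with matched collection intervals.

Passing requires quantifiable transcript, a clear smear, acceptable retention from baseline and stability of all four measures. Lacking validated thresholds, we will predefine limits from pilot donors and replicate variation.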